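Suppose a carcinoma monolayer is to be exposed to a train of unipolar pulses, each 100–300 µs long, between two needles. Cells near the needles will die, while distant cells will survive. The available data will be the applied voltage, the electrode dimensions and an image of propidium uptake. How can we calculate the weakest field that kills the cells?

In a medium of fixed conductivity, the field is proportional to voltage. Let e(x) be the field per volt at position x, obtained by simulating 1 V. If cells die wherever the field exceeds a threshold, then at the lesion border b:

**Threshold = applied voltage × e(b).**

This equation first requires that the model describe the well. With lethal trains at these durations, a thin cathode bubbles intensely, yet the model contains no gas. Distortion of the field is a likely consequence, although unproven.

It also requires that b mark the limit of killing. Stained lesions are largest at 2–4 hours, then stay put or recede through 24 hours. A receding border moves into a stronger field, raising the calculated threshold. Two thin needles and an overnight wait thus put both requirements at risk.

The procedure follows:

1. Pair a 1.2-mm cathode with a 0.5-mm anode, using hollow stainless steel at 2.2 mm center spacing.
2. Compute e(x) for that arrangement.
3. Expose separate wells at two voltages, placing b 0.3–1 mm from the anode.
4. Apply 75 µM propidium after 2–4 hours.
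5. Locate b from the anode center, perpendicular to the line between electrodes, and evaluate the equation.

Is this sure to work? No. Widening eliminates bubbling with mouse colon carcinoma cells in medium containing 25 mM HEPES, but the guidance rests on one line, and results differ between labs. The voltages and measuring direction are simply workable choices. Also, if some stained cells later reseal and live, the early threshold will be too low.

Therefore, watch both cathode sizes under your highest-charge train, and stain separate early and 24-hour replicates beside unpulsed controls. That comparison detects shrinkage without explaining it. For persistent gas, try more width or less charge, and for growing lesions, stain later. Otherwise use the wide cathode and early border, confirming death independently if lesions shrink.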